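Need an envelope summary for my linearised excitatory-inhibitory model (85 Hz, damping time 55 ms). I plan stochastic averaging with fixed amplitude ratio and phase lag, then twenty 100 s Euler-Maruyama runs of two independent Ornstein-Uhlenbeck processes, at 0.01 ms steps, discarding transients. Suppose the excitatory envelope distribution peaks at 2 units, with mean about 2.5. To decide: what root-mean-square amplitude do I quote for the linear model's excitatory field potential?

I first need to connect the envelope to the field potential. The two independent Ornstein-Uhlenbeck processes are the cosine and sine components of the oscillation, each Gaussian with standard deviation σ. Their magnitude is Rayleigh distributed, with mode σ and mean 1.253σ. A peak at 2 therefore predicts a mean of 2.51, matching the stated value. The envelope's mean square is 2σ², or 8, and the field potential is the envelope times a cosine with uniformly distributed phase, which halves that to 4.

Could averaging and fixing the amplitude ratio and phase lag discard enough fluctuation to make this wrong for the unreduced model? The reduction needs damping to be slow relative to rotation. Here the angular frequency is about 534 per second and the damping rate is about 18 per second, a ratio near 29. I would expect the neglected terms to change the variance by roughly a few percent at most. They could matter for the instantaneous excitatory-inhibitory phase during envelope minima, but those moments contribute little power.

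I also check whether Euler-Maruyama could inflate the variance. The simulated processes contain only the slow decay, and the step is 1/5,500 of the damping time, giving a variance bias of about 0.01%, which is negligible.

I would quote a root-mean-square amplitude of about 2.0 units for the excitatory field potential, measured about its steady-state value. The figure of 2.83 units is the root-mean-square of the envelope itself.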